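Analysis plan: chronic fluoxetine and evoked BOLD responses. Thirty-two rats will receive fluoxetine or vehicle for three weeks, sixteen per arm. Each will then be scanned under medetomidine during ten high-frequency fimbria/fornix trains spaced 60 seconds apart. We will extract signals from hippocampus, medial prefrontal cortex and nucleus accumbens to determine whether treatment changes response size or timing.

Identical stimulation produces a sustained first hippocampal response in only about half of rats, and these animals also respond differently to much later trains. Pooled means would thus partly reflect each arm's composition, even after baseline correction.

Classification will therefore precede all averaging. A blinded analyst will normalize hippocampal traces to the initial baseline, retain slow elevations, and divide sessions at the gap between clusters of first-response recovery times. Labels will apply to all three regions. No division will be imposed on a single pattern.

The primary outcome will be each rat's mean amplitude over trains five to ten, expressed as 100 × (signal / baseline − 1) relative to the 12 seconds before each train. We will fit amplitude ~ treatment × state and estimate treatment effects within states. Should only the sustained class be adequately filled, inference will be confined to it. Train one and time to peak will be secondary outcomes.

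Because fluoxetine could influence state and bias these estimates, we will also report counts and an unstratified comparison. We will test sensitivity to ambiguous sessions. Without electrophysiology, attributing the sustained state to afterdischarges will remain provisional.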